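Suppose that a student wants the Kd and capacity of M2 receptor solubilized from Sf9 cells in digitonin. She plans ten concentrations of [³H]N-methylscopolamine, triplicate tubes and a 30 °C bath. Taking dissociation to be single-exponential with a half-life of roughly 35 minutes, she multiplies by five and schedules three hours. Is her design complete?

Her arithmetic assumes that the binding partner keeps the same properties throughout the wait. If those properties evolve, the reaction chases a moving target, and the pace of that movement sets the time required.

Here the target apparently moves downward, as sites slowly lose affinity. The dissociation curve does not disclose this. Her tubes would contain more bound ligand than equilibrium allows, making the receptor seem tighter-binding, more abundant or both.

The correct time cannot be calculated from her half-life and has to be observed. In this preparation, binding passes through a peak near 20 minutes, then descends to a plateau that persists from 9 to 21 hours, unlike the continuing loss expected from denaturation. She should incubate for about 15 hours, anticipate a Kd near 10 nM, and verify that samples at 9, 15 and 21 hours agree at low, intermediate and high concentrations.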